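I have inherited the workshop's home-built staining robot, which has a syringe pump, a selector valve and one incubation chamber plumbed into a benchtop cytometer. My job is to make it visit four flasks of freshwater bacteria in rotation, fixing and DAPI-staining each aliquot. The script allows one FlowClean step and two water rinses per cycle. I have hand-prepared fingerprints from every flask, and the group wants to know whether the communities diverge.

The usual choice would be cleaner straight from the bottle, but that can distort DAPI fingerprints while removing scarcely more cells than water. Even 10% can distort them. My chamber holds both the wash and the incubating cells, just as a commercial unit's does, so protease and detergent could plausibly outlast two rinses here too.

I will therefore start at 1%, with 2 mL FlowClean in 198 mL ultrapure water. Every cycle, it must reach the valve ports, syringe, chamber, tubing and cytometer feed, followed by both ultrapure rinses.

I should budget for about 1–4% carryover and forget about 0.1%. Because the flasks rotate, a faint population in one could simply belong to its predecessor.

The dilution is unproven on this robot, so I will alternate culture and water through the whole script about ten times, dividing each blank's concentration by the preceding sample's and multiplying by 100. I will also compare patterns with manual preparations and water-only cycles. I want the weakest wash that gives near-minimal carryover and keeps fingerprints within replicate scatter.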